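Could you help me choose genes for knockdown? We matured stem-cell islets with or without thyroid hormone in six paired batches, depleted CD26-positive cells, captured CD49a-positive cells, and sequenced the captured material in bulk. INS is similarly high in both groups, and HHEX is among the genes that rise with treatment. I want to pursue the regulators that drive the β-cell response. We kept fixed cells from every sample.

Ranking those hits now could send you after a δ-cell gene. δ cells can co-purify in this sort, and having more of them would raise HHEX without any change in β cells. Not every lab sees this, so check your fixed samples first. Stain well-separated cells for insulin, somatostatin and DNA, score several hundred each, and divide somatostatin-only cells by all nuclei. Compare that fraction between treatments, and refit with it as a covariate if replication permits. Before ordering knockdowns, co-stain each shortlisted product with both hormones to establish its source.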